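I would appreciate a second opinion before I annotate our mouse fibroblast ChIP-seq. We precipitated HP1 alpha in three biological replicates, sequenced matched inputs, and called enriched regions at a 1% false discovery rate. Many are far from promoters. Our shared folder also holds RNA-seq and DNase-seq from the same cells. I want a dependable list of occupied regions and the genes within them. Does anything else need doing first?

ChIP-seq calls arise from DNA recovered with the target protein, mixed with background that sometimes also exceeds input. When the target is a transcription factor or co-activator that occupies open chromatin, calls in closed regions are disproportionately background. That is when requiring overlap with DNase-sensitive sites improves a list.

Your target, however, is HP1 alpha. It recognizes methylated lysine 9 of histone H3 and resides in heterochromatin, so inaccessible regions far from promoters are where you should find it. Requiring DNase overlap would discard much of the real signal.

Go ahead with the standard analysis. Make sure the calls were made in a mode suited to broad domains, remove blacklisted regions, and retain domains supported across replicates, whatever their accessibility. State how you handled reads with multiple alignments, because these domains are rich in repeats. Confirm a few uniquely mappable regions by ChIP-qPCR on fresh material. Then list the genes inside the domains and use your RNA-seq to describe their expression.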